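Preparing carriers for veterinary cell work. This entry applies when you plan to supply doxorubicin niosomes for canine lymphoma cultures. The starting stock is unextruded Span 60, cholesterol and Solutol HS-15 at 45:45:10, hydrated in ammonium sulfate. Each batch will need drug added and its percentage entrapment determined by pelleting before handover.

Load at room temperature in pH 9 Tris.

1. Gel-filter into 0.1 M Tris, pH 9.0, because this roughly doubles measured entrapment over PBS.
2. Add doxorubicin to 0.1 mg/mL and leave unheated for an hour. The 60 °C used for liposomes halves entrapment here, probably by draining the gradient.
3. Treat no-gradient vesicles and vesicle-free drug identically, because much of the uptake in Tris needs no gradient and could be binding or precipitation.
4. Pellet, calculate 100 × (1 − supernatant/total), and hand over the batch with its control values.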